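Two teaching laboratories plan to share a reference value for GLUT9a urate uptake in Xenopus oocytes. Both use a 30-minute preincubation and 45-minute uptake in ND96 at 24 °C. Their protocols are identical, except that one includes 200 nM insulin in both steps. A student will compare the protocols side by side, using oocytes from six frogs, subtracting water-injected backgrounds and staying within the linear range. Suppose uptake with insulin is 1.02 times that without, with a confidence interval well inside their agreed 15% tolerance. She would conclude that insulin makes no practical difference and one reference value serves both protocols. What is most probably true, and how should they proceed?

Could insulin plausibly matter here? Yes. Oocytes have their own receptors that respond to it, and that signalling can change transporter activity. A dose of 200 nM is substantial, and 75 minutes is enough for a trafficking response. I would not have assumed equivalence beforehand. So could the comparison be hiding a real difference?

Might the insulin vanish onto plastic? The dose is about 1.2 micrograms per millilitre. A few square centimetres of wall might bind some tenths of a microgram. In a millilitre, that trims the dose without removing it. Any such loss also belongs to the protocol she is testing.

Could uptake have hit a ceiling? Oocytes near equilibrium would look alike whatever their transport rates. But she stays within the linear range, which rules that out. Could native transport mask a change? Subtracting water-injected backgrounds under each condition deals with that. Could insulin trigger maturation and alter the membrane? That generally takes several hours, so the assay ends first.

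Are six frogs enough? Expression can vary a lot between frogs, but side by side testing cancels much of that in the ratio. With frogs as the replicates, the interval already reflects how consistent the response is. The observed difference is 2%, and its uncertainty sits well inside 15%. That is positive evidence of equivalence.

Does her claim outrun the evidence? Insulin might still regulate GLUT9a at another expression level or exposure. But she only needs to know whether these two protocols agree, and she would have compared exactly those.

Given that result, I think it very likely that insulin makes no practical difference under these conditions. They should go ahead with one shared reference value and keep their protocols as written.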